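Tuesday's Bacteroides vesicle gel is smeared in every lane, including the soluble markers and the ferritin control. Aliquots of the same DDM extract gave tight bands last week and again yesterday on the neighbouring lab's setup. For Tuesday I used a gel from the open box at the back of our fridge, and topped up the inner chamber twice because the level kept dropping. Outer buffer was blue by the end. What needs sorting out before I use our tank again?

Fix the leak from the inner chamber first. The falling level and blue outer buffer show that cathode buffer was escaping, which can disrupt the whole run. The old gel is a second suspect, while your extract has already proved itself elsewhere.

1. Clean the gaskets and check for nicks, flattening or cracks in the core. Replace anything damaged.
2. Check that the cassette fits this tank, faces the right way and sits fully down, with the dam or second cassette clamped opposite.
3. Fill only the inner chamber and leave it for 15 minutes. If it leaks after reseating, try another cassette, then the neighbours' core, to find the faulty part.
4. Check the open box for gel type and expiry. Discard gels that are expired, dried out or may have frozen against the back of the fridge.
5. Run markers and ferritin on a fresh gel with fresh buffers. If you want to keep the old box, run one of those gels opposite it.

If only the old gel smears, bin the box. If both smear with a steady buffer level, borrow the neighbours' buffers and then their power supply, and use their setup for real samples meanwhile.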